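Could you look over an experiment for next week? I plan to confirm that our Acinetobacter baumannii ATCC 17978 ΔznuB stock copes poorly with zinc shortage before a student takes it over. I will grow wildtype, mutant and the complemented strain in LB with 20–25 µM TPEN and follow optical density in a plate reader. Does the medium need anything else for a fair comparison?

Your medium is fine as planned. The one that calls for care is Chelex-treated RPMI in a calprotectin assay. With manganese and zinc both scarce there, wildtype also grows poorly and the mutant's extra sensitivity is hidden. That assay gets 25 µM manganese and no added zinc, with a check that manganese opens a gap that zinc closes, because labs' results vary.

You are using a zinc chelator in rich medium, where ΔznuB falls behind wildtype without any manganese supplement.

1. Inoculate all three strains at the same density into LB with 20–25 µM TPEN and into LB with solvent alone.
2. Include TPEN wells that also receive 50 µM zinc.
3. Look over the raw curves, then divide each strain's growth with TPEN by its own growth without it.

Expect the mutant to trail wildtype in TPEN. Zinc rescues it fully, and complementation restores nearly all of its growth. Go ahead in LB, and leave the manganese on the shelf.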